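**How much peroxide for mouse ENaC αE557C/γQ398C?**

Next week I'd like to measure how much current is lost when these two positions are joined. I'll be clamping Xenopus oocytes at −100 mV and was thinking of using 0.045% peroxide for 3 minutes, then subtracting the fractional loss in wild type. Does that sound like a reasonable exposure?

Use copper for this pair. Peroxide inhibits αE557C alone more than wild type, and DTT doesn't reverse it, so your subtraction would count a one-cysteine effect as crosslinking. Running both singles through peroxide and DTT is what catches such sites.

Give wild type, both singles and the double 1 µM copper sulfate for 40 seconds, wash, then apply 10 mM DTT for 1 minute and 10 µM amiloride. Expect spared controls and a double mutant that loses about half its amiloride-sensitive current until DTT restores it. Report that as the effect of copper-induced linking.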